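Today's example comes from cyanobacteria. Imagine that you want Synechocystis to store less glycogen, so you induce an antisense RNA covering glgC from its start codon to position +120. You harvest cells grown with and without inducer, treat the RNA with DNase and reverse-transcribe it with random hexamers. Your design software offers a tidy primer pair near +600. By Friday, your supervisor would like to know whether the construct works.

Before you order that pair, ask what it counts. It counts any RNA containing the stretch near +600, including the remains of a message cut where the antisense bound. If those remains are stable, your Ct hardly moves, and you throw away a good construct.

Could you put both primers within the first 120 bases? Then you would also amplify the antisense and any leftover plasmid, hiding the loss again.

So make your main amplicon cross the edge of the targeted region. Put the forward primer well inside, near +25, and the reverse wholly outside, near +200. Only RNA that is continuous between them gives a product. The construct has no site for the reverse primer, so it cannot amplify exponentially.

Subtract the reference Ct from the target Ct, take induced minus uninduced, and calculate 2^(−ΔΔCt). That is your fraction remaining.

Now, the evidence for this local loss is narrow, and laboratories disagree. Your organism may destroy the entire message. Find out by running the +600 pair too, and report the two values separately.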